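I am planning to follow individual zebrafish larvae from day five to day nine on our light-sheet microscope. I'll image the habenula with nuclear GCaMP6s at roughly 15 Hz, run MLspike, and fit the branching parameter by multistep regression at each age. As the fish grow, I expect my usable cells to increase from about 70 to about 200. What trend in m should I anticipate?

My cell count will nearly triple along with age. Since habenular calcium estimates of m shrink when neurons are left out, I could see an apparent approach to criticality with unchanged dynamics.

For every session, I'll refit many random subsets at several sizes and plot the means. If they have levelled off by 70 cells, I'll use everything. If they keep rising, I'll regard m as a possible lower bound and first try holding all ages to about 70 cells, averaging over draws. That may leave some bias, so I'll show both age trends and check other counts before calling anything maturation.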